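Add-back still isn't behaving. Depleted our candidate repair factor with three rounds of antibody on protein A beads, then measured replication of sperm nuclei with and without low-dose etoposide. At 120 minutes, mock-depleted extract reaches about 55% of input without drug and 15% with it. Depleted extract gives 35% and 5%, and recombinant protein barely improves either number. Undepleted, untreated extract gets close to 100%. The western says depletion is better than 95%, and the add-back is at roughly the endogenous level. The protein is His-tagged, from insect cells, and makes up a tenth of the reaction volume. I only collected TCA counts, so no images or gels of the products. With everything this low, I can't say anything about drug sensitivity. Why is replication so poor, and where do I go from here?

The depletion procedure is your biggest problem, since the mock alone loses nearly half its activity. Fix that before judging rescue. Three rounds probably dilute and age the extract, so try two of 30 to 40 minutes at 4°C, using well-drained beads at no more than a fifth of the extract volume. Magnetic protein A beads are often gentler. Use fresh extract, add energy mix afterwards, and aim for at least 70 to 80% replication in the mock.

Next, a tenth of the volume is enough for salt, glycerol or imidazole to mask rescue. Exchange the protein into extract buffer and concentrate it to below 5%. Add the current buffer alone and the protein separately to mock extract to see whether either inhibits.

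If rescue still fails, suspect inactive protein or a co-depleted partner. Blot the beads and extract for known partners, then try the co-expressed complex or remove the tag.

On the next run, examine nuclei with Hoechst and rhodamine-dUTP, and take counts at 60, 120 and 180 minutes. Small or malformed nuclei indicate an assembly problem, while normal nuclei with rising counts suggest delay.

Express drug results relative to each extract's own untreated value. Yours retain 27% in mock and 14% after depletion, which hints at sensitivity but needs repeats, background subtraction and rescue.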